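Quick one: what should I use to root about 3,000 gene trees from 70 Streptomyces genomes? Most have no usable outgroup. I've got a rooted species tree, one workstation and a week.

I'd root them all by minimal ancestor deviation (MAD), then use duplication-transfer-loss reconciliation where transfer is rare. Streptomyces transfers genes often, and heavy transfer pulls parsimony roots toward the tips. MAD is fast and uses branch lengths, so it suffers little from this, though strong rate variation can mislead it.

Reconcile the MAD-rooted trees with your species tree in RANGER-DTL and count transfers per leaf. Up to roughly 0.05, or 0.1 for very reliable trees, reroot with the package's OptRoot, which reports the lowest-cost roots within hours. Otherwise keep the MAD root.

For rooting, use costs of 2 for duplication, 1 for loss and 5 for transfer, since the default of 3 tends to place roots less accurately. Keep all tied roots, and flag families where the methods disagree. The trees must be bifurcating, with leaf names that map to the species tree, so test 20 families first.

If many branches are poorly supported, favour MAD or try AleRax, which accounts for gene tree uncertainty. It needs a sample of trees per family, such as 1,000 IQ-TREE ultrafast bootstraps, so time 50 families before committing your week.

Check the results against the families that do have a good outgroup, removing the outgroup before rooting. Treat modular polyketide synthases and nonribosomal peptide synthetases separately, since domain shuffling means that a whole protein may have no single history.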